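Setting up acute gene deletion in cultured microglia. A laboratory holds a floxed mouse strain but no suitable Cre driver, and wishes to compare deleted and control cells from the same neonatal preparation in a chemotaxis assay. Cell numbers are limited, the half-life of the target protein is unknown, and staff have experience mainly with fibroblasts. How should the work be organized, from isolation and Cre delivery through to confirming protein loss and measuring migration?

I would split each preparation and treat it with recombinant TAT-Cre protein or vehicle, or with AAV-DJ carrying Cre-GFP or GFP alone. Both avoid plasmid transfection, which works in fibroblasts but is inefficient and inflammatory in microglia. The DJ capsid can give expression in these cultures within two days with little activation, though results vary between labs. Devote the first preparation to establishing method, dose and timing.

1. Grow mixed glia from homozygous floxed P0 to P3 pups in poly-D-lysine-coated flasks with DMEM/F12 and 10% low-endotoxin serum. At 10 to 14 days, shake off microglia at about 180 rpm for one to two hours. Refeed the flasks for another harvest a week later, since purified microglia cannot be expanded like fibroblasts.

2. Rest the cells for 24 to 48 hours with 10 ng/mL M-CSF, and check purity by Iba1 staining. Use non-treated plastic for cells that must be lifted later.

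3. Test 0.5, 1 and 2 µM low-endotoxin TAT-Cre for two to four hours in serum-free medium, then wash and refeed. For AAV-DJ, test a single-stranded CBh vector in complete medium at 5 × 10^4 genomes per cell and threefold either side. At 48 hours, count GFP-positive cells and compare Il1b and Nos2 with untreated cells. Choose the lowest effective dose, and include Cre-treated wild-type cells to reveal effects of Cre itself.

4. Measure loss of the floxed exon by genomic qPCR at 72 hours, aiming for at least 80%.

5. Measure protein on days 3, 5, 7 and 10, because it may long outlast the gene. Immunostaining with a validated antibody uses far fewer cells than blotting. Schedule migration for the earliest day with clear loss.

6. Lift cells with cold PBS and EDTA, and load about 20,000 viable cells per 24-well insert with 8 µm pores in serum-free medium. Place 10 nM C5a or 50 µM ADP below, with controls containing no attractant or equal concentrations on both sides. After about four hours, fix, wipe the upper surface and count nuclei blind.

Use at least three independent preparations, confirming protein loss in each and analyzing them as pairs. If cells are too scarce, use 96-well migration plates. If deletion is poor, repeat TAT-Cre after 48 hours or switch methods, then consider lentiviral Cre with a matched control vector, accepting more activation.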